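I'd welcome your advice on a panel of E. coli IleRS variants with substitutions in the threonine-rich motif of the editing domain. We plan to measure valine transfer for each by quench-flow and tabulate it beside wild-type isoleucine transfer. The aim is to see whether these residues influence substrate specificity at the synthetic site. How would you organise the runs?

Give every variant its own isoleucine measurement. Otherwise, a protein that transfers everything slowly will look more selective.

The reason to check comes from another editing-domain change, the conserved aspartate to alanine. It lowers steady-state isoleucine charging three- to fourfold in some IleRSs and also slows transfer in a eukaryote-like bacterial one. In E. coli it is said to lower turnover while sparing transfer. None of this predicts your threonine variants, and steady-state assays won't supply their transfer rates.

First, preform the isoleucyl adenylate and measure single turnovers for wild type and each variant on a shared tRNA preparation. Fit single exponentials. Double each variant's concentration, continuing until the rate stops increasing. Keep the wild-type times for those that match, and extend them for the others, initially by the ratio of the rates.

Then run valine, checking for residual Val-tRNA hydrolysis, which could distort the curves. For variants whose product is stable, put the within-variant isoleucine-to-valine ratio in your specificity column.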